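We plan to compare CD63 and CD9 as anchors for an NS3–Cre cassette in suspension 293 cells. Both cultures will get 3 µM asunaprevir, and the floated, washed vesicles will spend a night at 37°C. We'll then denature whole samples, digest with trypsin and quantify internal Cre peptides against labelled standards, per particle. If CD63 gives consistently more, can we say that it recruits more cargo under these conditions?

Unequal vesicle yields might trouble a reader, but you are normalising to particle number. I did pause at the washout and incubation, because a reaction held back in cells may fail to revive in purified material. CD63–NS3–Cre behaves that way, for reasons still unknown. It stays almost entirely uncut through 72 hours of warming, which is why soluble cargo calls for drug-free production.

Your Cre will probably stay tethered too, but that misleads only when the answer depends on its being free. Trypsin yields the same internal peptides from attached and released Cre, and you digest the whole sample, so the degree of cleavage can't change the ranking. Run the comparison as designed. A reproducible excess would mean that CD63 recruits more total Cre per particle under your production conditions.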